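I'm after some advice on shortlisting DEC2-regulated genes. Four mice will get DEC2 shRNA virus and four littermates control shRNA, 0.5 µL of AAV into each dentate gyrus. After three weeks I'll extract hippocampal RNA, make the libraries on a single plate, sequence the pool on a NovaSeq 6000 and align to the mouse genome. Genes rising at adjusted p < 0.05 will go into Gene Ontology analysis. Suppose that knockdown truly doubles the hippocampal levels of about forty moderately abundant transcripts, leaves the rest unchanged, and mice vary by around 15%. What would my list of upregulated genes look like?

The outcome depends on how a doubling compares with the noise. A twofold change is one log2 unit, and 15% variation between mice is roughly 0.21 log2 units. With four animals per group, the standard error of the difference is about 0.15, or slightly more once counting noise is included for moderately abundant transcripts. Each true change therefore lies about six standard errors from zero. With roughly 15,000 genes tested and forty real effects, the adjusted threshold corresponds to a little under four standard errors. A method that shares variance information across genes, such as DESeq2 or edgeR, should detect nearly all of them.

One possible concern is dilution, because the virus targets the dentate gyrus while RNA comes from the whole hippocampus. That could hide local changes, but the doubling here is specified at the hippocampal level, so dilution is already accounted for.

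Another is index hopping, since pooled libraries on the NovaSeq's patterned flow cell can exchange sample labels. This typically affects roughly 0.1 to 2% of reads, and far fewer remain misassigned with unique dual indexes. Even 2% exchanged directly between groups would only reduce a twofold difference to about 1.95-fold, and it would not create differences in unchanged genes. Mixing would have to reach tens of percent to matter.

The list should thus contain about forty genes, comprising all or nearly all of the true responders, mostly with estimated increases of roughly 1.6- to 2.5-fold, plus perhaps one or two false positives. DEC2 itself should appear among the decreases if its knockdown survives tissue dilution. The list is a sound input for Gene Ontology analysis against a background of expressed hippocampal genes, although enrichment will appear only if the responders share functions, and they may include both direct and indirect DEC2 targets.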